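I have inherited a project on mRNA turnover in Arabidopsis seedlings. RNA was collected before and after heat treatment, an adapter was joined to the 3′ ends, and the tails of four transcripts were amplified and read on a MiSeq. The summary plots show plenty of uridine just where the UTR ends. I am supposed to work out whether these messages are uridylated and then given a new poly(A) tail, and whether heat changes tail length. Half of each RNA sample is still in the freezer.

The frozen RNA matters most here. Ligation-PCR amplicons can show U rivaling A at the start of a tail when other methods find little of it. Nobody has pinned down why. Every read in a library shares its biases, so reanalysis cannot clear these plots.

First I'll look up the reverse transcription primer. If it ends in several thymidines, it favors A-ended molecules, and I can't fairly count U-only or U-ended tails.

Next I'll merge the read pairs, check each UTR boundary against the genome, and extract the bases between UTR and adapter. The U frequency at a position is its U count divided by the number of tails reaching that position.

Then comes the deciding experiment, which is ribodepleted RNA-seq of the same samples, with no adapter-anchored, gene-specific PCR. A few dozen junction-spanning reads per transcript and condition can separate about half from a few percent. Direct RNA sequencing would also avoid amplification, though its scattered U calls could be homopolymer errors. Sanger clones would check only sequencing and processing, since they inherit the ligation and PCR biases.

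For each transcript I'll report counts by method and ask separately whether non-A bases occur, how common they are, and where they sit. I'll interpret only what agrees. If junction U holds up, I'll look for U followed by A in individual reads before suggesting an order of addition. If it fails or goes untested, I'll call it a possibly technical amplicon observation and offer no mechanism.

Length is its own question. Sequencing tends to underestimate it, so I'll compare samples processed in parallel and check the direction of change on a gel.

Evidence for the uridine discrepancy is thin and gives me no correction factor. Our signal could be real, and the new libraries are how I'll find out.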